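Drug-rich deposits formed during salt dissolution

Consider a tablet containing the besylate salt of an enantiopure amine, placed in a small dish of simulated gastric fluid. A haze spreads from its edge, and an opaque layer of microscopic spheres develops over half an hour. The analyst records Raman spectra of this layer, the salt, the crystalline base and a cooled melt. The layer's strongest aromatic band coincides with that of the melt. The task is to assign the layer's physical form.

A reference comparison can exclude only the forms represented in it. An unknown polymorph may share the amorphous band position and inherit the shape of its parent droplets. How often this happens is not established, so order must be tested in each system.

Collect material separately from the tablet face, haze and opaque layer every few minutes, and examine it at once, still wet. Monitor pH, because a drift can redissolve the deposit. Compare whole spectra, including 2850–3100 cm⁻¹, for shoulders or shifts absent from the melt.

The decisive step is an independent test, even when the band agrees. Second harmonic generation reveals noncentrosymmetric crystals through a narrow emission at half the laser wavelength. Register this image with a Raman map, since the salt may also emit, and vary the polarization to reveal poorly oriented crystals. Centrosymmetric crystals require polarized microscopy or diffraction instead.

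Suspected polymorphs should be confirmed by powder diffraction on repeated preparations, allowing for changes on drying. Assign an amorphous state only to those locations and times at which the full spectrum matches the melt and no order is found.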